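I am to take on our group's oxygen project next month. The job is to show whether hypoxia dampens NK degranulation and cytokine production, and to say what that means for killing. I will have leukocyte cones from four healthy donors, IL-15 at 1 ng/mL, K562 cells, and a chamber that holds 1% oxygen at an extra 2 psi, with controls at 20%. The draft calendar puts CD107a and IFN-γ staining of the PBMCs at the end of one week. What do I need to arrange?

My first concern is the calendar. It is tempting to think that more days in the chamber mean more suppression, but these readouts do not behave that way. Both are lower in hypoxia on day 3. By day 7 the arms degranulate equally and the hypoxic one makes more IFN-γ, possibly because the controls have divided more. Following the draft, I would miss the very effect I am meant to measure.

So I will split each cone's cells at the outset. Most will stay as whole PBMCs for flow, because enriching would lose the IFN-γ suppression. They will go into 1 ng/mL IL-15 at the two oxygen settings, and on day 3 I will add K562 for five hours, with the hypoxic plates at 1% and the controls at 20%. I will not borrow antibody-coated Raji cells as a substitute, as they would show me the CD107a loss without the IFN-γ loss.

Every condition needs a well with no targets. I will subtract that well's positive NK percentage from the challenged well's, then divide hypoxia by normoxia for each donor. The two corrected percentages belong on the plot as well, since a ratio cannot tell me which arm moved.

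That leaves killing, which I cannot read from CD107a. Enriched NK cells kept hypoxic for a week degranulate normally and still kill poorly. I will enrich NK cells from the remaining portion, culture them in the same conditions, and image them with K562 at two effectors per target for up to 48 hours at 20% oxygen. Their deficit lasts, so day 7 works here. I will describe that result as killing by enriched cells, because its course in whole PBMCs is not established.

I am moving the cytometer booking to day 3 and reserving the imager from day 7.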